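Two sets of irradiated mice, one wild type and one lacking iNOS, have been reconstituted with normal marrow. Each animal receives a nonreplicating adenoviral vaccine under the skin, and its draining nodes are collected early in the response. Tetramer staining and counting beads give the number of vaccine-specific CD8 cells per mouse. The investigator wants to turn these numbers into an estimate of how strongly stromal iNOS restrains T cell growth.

Before effectors exit, the specific count is roughly N = R × E, where R is the number of precursors recruited and E is net expansion per precursor, including death. Comparing hosts gives:

N(KO)/N(WT) = [R(KO)/R(WT)] × [E(KO)/E(WT)].

The count ratio therefore measures expansion only when recruitment matches. If expansion tripled but recruitment fell to a sixth, counts would halve, and a suppressor would look like a growth promoter.

Recruitment may well differ, because irradiated iNOS-deficient hosts can lose the lymphocyte trapping that intact knockouts retain. This rests on few animals, so it needs measuring.

Trapping also gathers bystander lymphocytes, which barely divide and can therefore serve as a proxy for recruitment. Baseline node size may vary between groups, so give each its own unvaccinated controls and calculate:

S = geometric mean count in vaccinated mice / geometric mean count in unvaccinated mice.

Obtain S for total cells and bystanders in both chimeras and both unirradiated genotypes. Differences in log S are the group-by-vaccination interaction on log counts, which supplies confidence intervals. Comparable values support reading N as expansion. If S is near one while controls swell, the effect on E remains unresolved.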